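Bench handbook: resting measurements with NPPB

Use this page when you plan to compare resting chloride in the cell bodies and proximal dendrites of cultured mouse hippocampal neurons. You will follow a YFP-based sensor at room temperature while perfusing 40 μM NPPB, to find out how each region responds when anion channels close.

NPPB raises the baseline chloride signal in these neurons, so do not write off an upward shift as an artifact.

1. Image vehicle for at least 4 minutes, then NPPB for 3–4 minutes, to capture the settled shift.
2. Repeat in gluconate solution with 8 mM chloride, to test dependence on outside chloride. Expect the shift to disappear, though that expectation comes from few cells and no pH measurements.
3. Check pH and optics if it stays, since both can mimic chloride.
4. Otherwise, log that region's shift as probable chloride accumulation.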